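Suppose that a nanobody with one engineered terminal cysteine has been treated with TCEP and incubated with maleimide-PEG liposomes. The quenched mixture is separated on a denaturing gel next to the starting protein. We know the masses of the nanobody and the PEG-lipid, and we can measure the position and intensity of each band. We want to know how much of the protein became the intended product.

SDS disperses the liposome but leaves covalently bound lipids on the protein. A nanobody of mass P carrying n lipids of mass L therefore has mass M = P + nL, so n = (M − P) / L.

Each lipid consumes one thiol. The terminal cysteine supplies one, and an opened internal disulfide supplies two more. With P = 15.5 and L = 3 kDa, the possible products are 18.5, 21.5 and 24.5 kDa. Burial does not exclude the last, which can be prominent after 15 minutes of 200-fold TCEP at room temperature and coupling to 8 mol% maleimide-lipid.

The usual efficiency, E = conjugated / (conjugated + free), counts all three as successes. The desired yield is E × S, where S is the share of conjugate with one lipid.

To raise S while preserving E, expose fewer thiols and offer fewer partners. Reduce for 5 minutes, or 15 on ice, desalt promptly, and replace half the maleimide-lipid with methoxy-PEG-lipid.

Because migration only approximates mass, n remains an inference. Check that gentler reduction moves your nanobody into the lighter conjugate band.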